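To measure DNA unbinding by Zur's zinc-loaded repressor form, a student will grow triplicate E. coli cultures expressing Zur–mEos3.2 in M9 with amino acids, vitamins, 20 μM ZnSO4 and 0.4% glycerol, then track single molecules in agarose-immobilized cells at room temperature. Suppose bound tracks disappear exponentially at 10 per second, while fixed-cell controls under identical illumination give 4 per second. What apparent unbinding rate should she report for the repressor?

The fluorescent tag reports where Zur is, but not whether its regulatory sites contain zinc. Assigning the rate to the repressor therefore depends on 20 μM ZnSO4 being enough to load most of the protein. If a large share of the bound molecules lacked regulatory zinc, the measurement would mix different forms.

That is unlikely here. Zur responds to extremely low free zinc, around the femtomolar range in vitro, and its job is to shut off high-affinity uptake as soon as the cell has enough. Keeping it unloaded requires zinc scarcity, whereas 20 μM is a replete condition. Supply is also ample. At roughly 100,000 to 200,000 zinc atoms per cell and a few hundred million cells per milliliter, the culture takes up only about 0.1 μM, and Zur accounts for a small part of that. Amino acids and phosphate bind some of the added zinc, but not tightly enough to starve the cells. The bound molecules can reasonably be treated as the zinc-loaded repressor.

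A bound track ends either when Zur leaves the DNA or when its fluorophore bleaches or goes dark. These are independent processes, so their rates add. In fixed cells the protein cannot leave, and the loss rate of 4 per second under identical illumination estimates the fluorophore's contribution. Subtracting it from the live-cell rate gives 10 − 4 = 6 per second.

**She should report an apparent unbinding rate of about 6 s⁻¹** for the repressor at room temperature, corresponding to a mean residence time of about 0.17 seconds. Its uncertainty should combine the variation among the three cultures with that of the fixed-cell rate.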